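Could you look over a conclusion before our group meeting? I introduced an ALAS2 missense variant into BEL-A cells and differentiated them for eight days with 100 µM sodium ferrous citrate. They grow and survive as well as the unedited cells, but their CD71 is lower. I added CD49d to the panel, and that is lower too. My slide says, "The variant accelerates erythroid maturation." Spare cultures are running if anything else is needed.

Please hold that headline, because the direction could be backwards. Heme-starved, iron-loaded erythroblasts can lose both markers while staying morphologically younger. CD49d feels like a second opinion, but the same disturbance may be lowering it. This rests on limited evidence, so test it in your line.

Start with cytospins, which matter most. Stain with May-Grünwald-Giemsa, hide the labels, and count the four erythroblast stages. Trust nuclear condensation and cell diameter over color, which depends on hemoglobin.

Next, compare cultures with and without ferrous citrate using Prussian blue and a labile iron probe.

Then supply 1 mM 5-aminolevulinic acid throughout differentiation and count again. If the mutant looks younger, and treatment restores heme and late forms while reducing ring sideroblasts, you can argue for impaired maturation from heme deficiency. Any expression work will then need unedited cells collected earlier, when they look no older than the mutant.

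For the meeting, write, "CD71 and CD49d are reduced, but may not reflect stage when heme and iron are disturbed." Any claim about speed needs a time course.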